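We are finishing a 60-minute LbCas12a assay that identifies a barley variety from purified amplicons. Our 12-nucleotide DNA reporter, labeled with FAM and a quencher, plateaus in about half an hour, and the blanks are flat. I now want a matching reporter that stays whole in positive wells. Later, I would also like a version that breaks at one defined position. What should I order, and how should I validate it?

Most people would first order phosphorothioate or 2′-O-methyl throughout. Activated LbCas12a still cuts both, so expect their fluorescence to rise, though less than with DNA. You could mistake that rise for background or contamination.

1. Order the control with locked nucleic acid (LNA) at all 12 positions and your existing labels. Partly substituted designs leak, and poor ones can be about half cleaved within a couple of hours.
2. Prepare a strong challenge with 50 nM LbCas12a, 50 nM guide and 20 nM barley target at 37 °C.
3. Put 200 nM candidate and 200 nM DNA reporter in separate wells, each with and without target. Read well beyond your assay time, for example for two hours.
4. Calculate the cleaved fraction as (F − F0)/(Fmax − F0). F is the signal with target, F0 is the same reporter without target, and Fmax is equimolar, fully digested DNA reporter with matching labels. The candidate should remain within noise of zero while DNA rises strongly.
5. Run a time course with 500 nM reporter. Stop aliquots at 65 °C for 10 minutes and separate them on a 20 percent polyacrylamide, 8 M urea gel. Require a lasting full-length band with no shorter products.
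6. For the defined cut, use partial substitution. The enzyme seems to trim from the 3′ end, with LNA restricting where it cuts. Screen several placements of three LNAs around your site, since moving one by a position can shift the product by a nucleotide. Size products against an LNA-containing ladder and sample repeatedly, because the first product may be degraded further.

This advice rests on limited work with short strands, and results elsewhere are mixed, so let your own plate and gel decide. Repeat the checks if you move to crude grain extracts, another Cas enzyme, or longer or structured strands.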